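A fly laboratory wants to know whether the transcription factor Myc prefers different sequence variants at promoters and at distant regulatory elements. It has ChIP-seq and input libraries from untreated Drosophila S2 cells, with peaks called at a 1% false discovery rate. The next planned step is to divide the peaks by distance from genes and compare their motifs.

Start with what produces a peak. Myc binds DNA that is already accessible, so its true sites lie largely in open chromatin. Pulldown background and sampling noise have no such restriction, and some exceed input convincingly. The closed portion of a peak list thus holds few true sites and a disproportionate share of errors.

Next, promoters are usually open. Closed peaks consequently collect in the distal class, diluting its motifs. An unfiltered comparison could mistake unequal contamination for different sequence preferences.

The remedy follows from these two facts. Obtain DNase-sensitive regions for S2 cells or a closely related line. Take the most enriched 250 bp of each peak and keep it only if it intersects one. Losing a quarter or more would be unsurprising. Then label peaks centered within 500 bp of a transcription start site as promoters, and search each class separately.

This argument predicts that rejected peaks will have markedly fewer motifs and active histone marks. Check that, since some real sites are lost too. If both sets look alike, question the map or the filter.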